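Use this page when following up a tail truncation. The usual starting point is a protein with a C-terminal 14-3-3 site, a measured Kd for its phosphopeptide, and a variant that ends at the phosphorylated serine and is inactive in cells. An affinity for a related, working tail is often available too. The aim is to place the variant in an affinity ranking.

Cellular binding reflects both phosphorylation and affinity. Occupancy is approximately f × P/(Kd + P), for phosphorylated fraction f and excess partner concentration P.

1. Multiply the parent's Kd by 3 to 25 for a first estimate, because two moderate defects can mimic total loss.
2. Rank by that estimate, even if it puts the inactive variant ahead of the working relative, since native tails can differ a hundredfold.
3. Confirm by phosphopeptide titration, because evidence for this range is narrow.
4. Determine f separately on phosphate-affinity gels, since truncation can also hinder the kinase.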